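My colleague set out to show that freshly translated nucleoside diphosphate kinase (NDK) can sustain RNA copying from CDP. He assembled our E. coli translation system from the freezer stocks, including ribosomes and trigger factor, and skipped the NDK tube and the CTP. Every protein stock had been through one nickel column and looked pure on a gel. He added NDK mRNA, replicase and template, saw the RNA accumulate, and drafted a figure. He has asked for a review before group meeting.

The figure does not yet show that the new enzyme made the CTP. Gels miss trace host NDK, and one part per thousand in a micromolar component amounts to nanomolar activity-bearing protein. He needs a reaction without NDK mRNA and a mixture with low background.

The most useful change is to drop trigger factor. Further columns may leave its NDK activity high, for reasons that remain unknown, and this chaperone is not needed for translation. The other tagged proteins should get two stringent affinity passes. The ribosomes should get two washes with 0.33 M KCl and 1% Triton X-100, followed by buffer exchange.

Only one laboratory's preparations support this approach, so he should test each stock before and after cleaning. He can incubate it at twice working concentration with 2.5 mM ADP and 1.25 mM CTP in assay buffer for two hours at 37°C, then measure ATP fluorometrically. A control lacking CTP accounts for myokinase.

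He should then repeat the experiment with and without mRNA. The cleaned system may support copying while making too little protein to quantify on a gel.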